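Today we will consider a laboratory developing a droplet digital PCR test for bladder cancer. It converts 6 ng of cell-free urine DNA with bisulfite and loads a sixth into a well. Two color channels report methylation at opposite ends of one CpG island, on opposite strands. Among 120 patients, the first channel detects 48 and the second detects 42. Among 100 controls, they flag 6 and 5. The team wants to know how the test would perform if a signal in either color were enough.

Look at how little DNA reaches that well. One nanogram is roughly 300 copies of each target before conversion losses, and only a few may come from tumor. The ends of the island lie on different fragments, and the converted strands are different templates. Each channel therefore takes its own small draw of molecules. You might expect the colors to agree because the tumor methylates the whole island, but they will often find different patients. Droplets cannot count a molecule that never entered the well.

So, first, calculate as though the channels were independent. Add their counts and subtract the chance overlap, which is their product divided by the number of patients. That gives U = 48 + 42 − (48 × 42)/120, or about 73.

Second, allow a modest discount, since a heavily shedding tumor helps both channels. With M as the better count, use M + k(U − M), taking k as 0.7. We forecast about 66 patients, which lifts sensitivity from 40% to 55%.

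Third, treat the controls identically. Independence gives 10.7, and the discount leaves about 9. Specificity falls from 94% to about 91%.

Fourth, keep both amplicons short and read both channels for everyone. Accept either signal, record the stronger, and enter the island only once in any panel score.

Fifth, run a pilot on real urine, because cell line DNA is not fragmented in the same way. Our 0.7 is thinly supported and borrowed from another PCR format, so your pair could overlap much more or less. From the observed combined count C, estimate k = (C − M)/(U − M), and bootstrap patients for an interval. Also repeat one assay on a fresh aliquot. If that adds as many patients, sampling is a likelier explanation than patchy methylation.

Finally, keep the second channel if the extra cancers justify the extra false alarms, and recheck your threshold against the specificity you need.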